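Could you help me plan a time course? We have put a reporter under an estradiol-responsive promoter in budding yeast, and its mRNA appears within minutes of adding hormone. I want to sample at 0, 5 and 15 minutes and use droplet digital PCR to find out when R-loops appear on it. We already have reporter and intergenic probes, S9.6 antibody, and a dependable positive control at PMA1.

The natural first attempt is DRIP, pulling down extracted DNA with your S9.6. However, hybrids at a gene that has just fired may disappear during preparation, probably because they are unstable. PMA1 could look fine throughout, and droplets cannot count what was already lost. I would build the experiment around R-ChIP.

1. Introduce tet-off FLAG-RNase H1, with empty vector in a parallel strain. Remove doxycycline 16 hours ahead.
2. At each time point, fix the sample immediately in 1% formaldehyde for 10 minutes at growth temperature, before any spin. This is the decisive step, although its length blurs your timing. Quench with 0.27 M glycine.
3. Lyse, sonicate, set aside 2% as input, and capture on anti-FLAG agarose. Wash, reverse the crosslinks and purify.
4. With matched volumes and dilutions, percent input is roughly 2 × IP copies / input copies.

Believe a reporter signal that exceeds time zero, the intergenic probe and hormone-treated empty vector. It reflects hybrids only indirectly. Since the benefit is unproven for your promoter, include DRIP at one time point.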